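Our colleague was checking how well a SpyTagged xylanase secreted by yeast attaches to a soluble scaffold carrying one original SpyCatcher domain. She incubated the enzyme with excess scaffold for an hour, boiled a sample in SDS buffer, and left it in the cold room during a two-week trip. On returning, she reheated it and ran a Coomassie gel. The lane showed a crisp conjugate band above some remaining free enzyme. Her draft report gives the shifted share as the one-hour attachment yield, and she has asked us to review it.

Repeat the one-hour reaction and run the gel as soon as the sample has been heated. Her stored tube held both free enzyme and free SpyCatcher, and these may go on joining after boiling, perhaps because a portion of the SpyCatcher folds again. Reheating cannot reverse that, and late conjugate gives just as crisp a band. The draft should describe the present figure as an upper bound on the one-hour yield. No correction is available, because the evidence for the effect is sparse and its rate under different storage conditions is unknown.

For the repeat, she should proceed as follows.

1. Assemble the gel while the reaction incubates, and prepare an enzyme-only reference containing the same amount of xylanase per lane.
2. At one hour, add SDS buffer, heat for five minutes at 95 °C, and start electrophoresis without delay.
3. Divide the free enzyme intensity in the reaction lane, U, by that in the reference lane, U0. Report 1 − U/U0 as the attached fraction.
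4. When comparing enzyme batches, arrange for the reactions to end together, or give each day its own gel with a common reference.

Should she need to keep samples in future, a large excess of SpyTag peptide added before denaturation, followed by freezing at −80 °C, may help. This has not been demonstrated, so the procedure needs two checks. One is to split a partly coupled reaction and compare an aliquot run immediately with aliquots taken through the full storage period and any rewarming. The other is to boil enzyme and scaffold in separate tubes, mix them at the usual concentrations, and examine the mixture both fresh and after the same storage. Any conjugate there must have arisen after denaturation. Storage is acceptable only if that band is negligible and the split aliquots agree within replicate variation.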